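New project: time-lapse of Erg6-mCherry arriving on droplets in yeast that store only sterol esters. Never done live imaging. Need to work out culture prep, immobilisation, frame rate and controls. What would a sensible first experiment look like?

I'd induce droplet formation so you can catch arrival, using GAL-driven ARE2 in a strain otherwise lacking all four acyltransferases.

1. Grow in synthetic raffinose medium to OD600 0.3 to 0.5, then add 2% galactose.
2. Settle cells for 10 minutes on glass-bottom dishes coated with 1 mg/ml concanavalin A. Add galactose medium and hold at 30°C.
3. Include about 0.5 µg/ml BODIPY 493/503 to identify droplets independently.
4. Take stacks at 0.5 µm steps every 5 minutes for 4 hours, using low power and autofocus. Once you know the onset, try 30 to 60 second intervals.
5. Include uninduced cells, single-colour samples for bleed-through, and a field imaged only at the end to check photodamage.

Plain dga1Δ lro1Δ cells are fine for practice, but their existing droplets will already carry Erg6.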